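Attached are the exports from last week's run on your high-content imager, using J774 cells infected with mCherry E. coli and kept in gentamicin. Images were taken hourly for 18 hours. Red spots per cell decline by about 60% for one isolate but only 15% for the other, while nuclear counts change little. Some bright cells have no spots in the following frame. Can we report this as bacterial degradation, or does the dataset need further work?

I would not report it as degradation yet. I can't see the exports here, but your description supports only a greater loss of detectable red spots for one isolate. Degradation should usually be gradual, particularly as mCherry tolerates lysosomal conditions fairly well, so bright cells emptying within one frame suggest something else.

My first suspicion is that heavily infected cells rupture, eject live bacteria as they die, or detach, losing their bacteria into the gentamicin. Steady nuclear counts do not exclude this, because a few cells can carry most of the spots, dead cells retain stainable nuclei, and J774 division replaces losses. Next is an analysis failure, in which crowded bacteria merge into an object that exceeds the spot size limit, or cells round up out of focus or are mistracked. Release from living cells is also possible. Bleaching or plasmid loss would cause gradual fading.

Start by viewing the raw frames around 20 to 30 of these events with the masks overlaid. If red signal remains, fix the segmentation and use integrated intensity. If the cell vanishes, collapses or shows a condensed nucleus, suspect death. If it stays healthy and keeps moving, release or rapid digestion remains plausible. Then plot total spots and red intensity per field, and calculate how much of the decline comes from abrupt events. Compare starting loads between isolates too. All of this can be done with the existing images.

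If the question remains open, repeat with frames every 10 to 15 minutes, a small z-stack and a far-red death dye such as DRAQ7. Include wells imaged only at the start and end to check bleaching and phototoxicity, and plate parallel lysates at about 1, 6 and 18 hours. Lysate CFU also fall when bacteria escape into gentamicin, so two hours before the later harvests, wash twice and switch to antibiotic-free medium, then plate the supernatant too. Shorten that window if timed plating of cell-free supernatant shows growth. A degradation claim needs gradual loss inside living cells with falling CFU and little release, ideally slowed by bafilomycin, across three independent experiments.

For now, you could write that "detectable mCherry spots per cell fell by approximately 60% and 15% over 18 hours in one experiment."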